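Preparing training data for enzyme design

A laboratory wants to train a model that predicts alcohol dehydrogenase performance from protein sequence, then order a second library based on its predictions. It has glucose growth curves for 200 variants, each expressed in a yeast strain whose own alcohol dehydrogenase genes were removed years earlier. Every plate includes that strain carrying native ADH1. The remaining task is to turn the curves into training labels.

Cells held back by a background defect grow at much the same rate with an adequate enzyme as with an excellent one. Labels from such cells teach a model which variants are dead, but little about which are best. Normalizing to the ADH1 wells conceals the problem because those wells share the defect.

The first step is therefore a comparison with the original wild type. Culture it in the assay medium alongside the empty-vector and ADH1 transformants. Obtain µ from the linear portion of ln(OD) against time, and compute

recovery = µ(ADH1 transformant)/µ(wild type).

Keep the existing curves if recovery is high and strong and weak variants are resolved. No universal threshold exists, because expression level and plasmid load also affect the ratio.

If recovery is poor and diverse variants pile up near the control, postpone training. Recreate the necessary deletions with Cas9 in a healthy parent, remove the guide plasmids and recheck recovery. Then remeasure the full library, because the apparent leaders may owe their places to noise. Use these new rates as labels, checking any remaining plateau against activity in extracts.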